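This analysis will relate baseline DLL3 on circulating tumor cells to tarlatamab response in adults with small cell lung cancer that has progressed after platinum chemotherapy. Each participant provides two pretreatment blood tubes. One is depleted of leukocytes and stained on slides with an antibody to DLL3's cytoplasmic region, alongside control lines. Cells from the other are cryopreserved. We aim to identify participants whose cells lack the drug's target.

Conventional scoring would code abundant unstained cells as target-negative. However, altered tail splicing may abolish staining while preserving tarlatamab's extracellular site, unnoticed by control lines. We will therefore code these samples as "cytoplasmic epitope not detected," without affecting treatment. Banked cells will undergo unpermeabilized extracellular staining and sequencing of the transcript's tail-encoding region beside a positive control. Surface signal with altered splicing will support a false negative, while two negative stains with little transcript will support low expression. Because evidence for this mechanism is sparse, these classifications will be exploratory.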